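The purpose of a solvent control is to show what happens when a gene hasn't been induced. In plant cells carrying an inducible gene for auxin production, however, that control can already make enough extra hormone to proliferate. Measure induction against it, and you can miss the gene's benefit altogether.

Biochemists face something comparable when they remove one residue from Rpt2, a subunit that helps fasten the yeast proteasome's cap to its barrel. The complex still holds, perhaps through the remaining contacts, and the tail seems dispensable until all three docking residues go. Both experiments lack a true zero.

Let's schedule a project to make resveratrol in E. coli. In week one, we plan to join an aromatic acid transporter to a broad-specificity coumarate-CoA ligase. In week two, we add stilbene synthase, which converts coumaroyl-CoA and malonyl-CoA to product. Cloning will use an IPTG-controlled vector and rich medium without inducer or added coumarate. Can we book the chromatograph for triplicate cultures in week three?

That date depends on an incomplete pathway lying inert for a week. Yet suppression generally leaves something behind, and a little may accomplish a lot. Our promoter may behave like the plant one, and our unsupplemented medium, like the clipped tail, may retain some of what we meant to remove. If the ligase finds acids there and makes thioesters that the host cannot clear, CoA could run short. Week one would stretch into a month of apparent assembly failures.

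With benzoate, a transporter and activating enzyme can indeed be unclonable, probably for this reason, and a consumer, even a slow one, can rescue them. For coumarate this is only a suspicion, but reordering costs little. Put the CoA-releasing stilbene synthase in first, then add the other two to that plasmid. To test the suspicion, attempt the pair alone alongside, on rich and defined media. If it is right, recovery should be poorest for the pair on rich medium. Confirm the booking once three independent complete clones show both uptake and ligase activity.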